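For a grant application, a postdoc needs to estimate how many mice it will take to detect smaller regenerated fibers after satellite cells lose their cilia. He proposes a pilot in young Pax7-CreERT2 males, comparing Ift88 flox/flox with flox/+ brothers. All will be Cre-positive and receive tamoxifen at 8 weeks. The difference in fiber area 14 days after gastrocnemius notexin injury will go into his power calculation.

The pilot needs a different reference group. Under these conditions, flox/+ mice sit between wild type and knockout in ciliation and strength recovery, so using them as controls narrows the apparent knockout effect. Fiber area may or may not follow that pattern. If it does, he will enter too small a difference and request too many mice, or drop a worthwhile aim.

He should intercross flox/+ parents, report heterozygotes separately, and base the calculation on knockouts versus tamoxifen-treated, Cre-positive +/+ littermates.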